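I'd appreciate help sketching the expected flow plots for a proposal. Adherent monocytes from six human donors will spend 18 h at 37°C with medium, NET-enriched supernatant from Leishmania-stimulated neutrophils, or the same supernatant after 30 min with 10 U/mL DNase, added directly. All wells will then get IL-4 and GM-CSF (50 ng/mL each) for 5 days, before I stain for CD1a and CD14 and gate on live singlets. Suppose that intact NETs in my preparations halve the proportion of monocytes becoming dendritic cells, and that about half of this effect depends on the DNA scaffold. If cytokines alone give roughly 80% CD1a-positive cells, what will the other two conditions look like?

IL-4 and GM-CSF turn CD14-positive, CD1a-negative monocytes into CD1a-positive cells with little CD14. DNase breaks up the NET scaffold but leaves its proteins in the supernatant, so digestion should remove only the scaffold-dependent inhibition.

The enzyme does enter the culture, but it acts on extracellular DNA and has no ready access to the nuclei of living cells. At 10 U/mL or less, it is unlikely to shift differentiation by anything approaching the differences you are sketching.

On your assumptions, intact NETs give about 40% CD1a-positive cells. Digestion recovers half of that 40-point loss, giving about 60%.

With CD14 on the x-axis and CD1a on the y-axis, draw roughly 80% of control cells in the upper left. For intact NETs, leave 40% there and move the rest downwards, with many probably retaining CD14 in the lower right. Draw digested NETs between the two, with 60% in the upper left. Baselines will vary among your six donors, so add a paired summary plot showing the drop and partial rescue for each.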